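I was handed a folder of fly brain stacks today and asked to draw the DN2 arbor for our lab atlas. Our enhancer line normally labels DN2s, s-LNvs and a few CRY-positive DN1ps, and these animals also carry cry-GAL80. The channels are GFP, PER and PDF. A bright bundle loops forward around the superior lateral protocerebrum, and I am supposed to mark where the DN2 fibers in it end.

My first impulse is to say that both other groups express CRY, so everything green is DN2. But that is only a prediction. GAL80 can silence one group and leave another labeled, probably because GAL4 and GAL80 levels differ among cells. I have no failure rate for our line, so I need to look.

All three types therefore stay on my sheet. I'll identify green somata in each brain by position and PER, and drop a type only once I see it lacks GFP.

Surviving s-LNvs would be manageable. I could follow their PDF-positive tract from the accessory medulla and set it aside before provisionally assigning the rest.

Surviving DN1ps would be worse, because some share that anterior loop with DN2s. Exclusion cannot separate cells on a common path. Wherever both are green, I'll leave the loop unassigned, or I might give DN2s a DN1p ending.

For the atlas endpoint, I'll request an independent, narrower DN2 driver with a bright cytosolic reporter, and inventory its somata just as carefully.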